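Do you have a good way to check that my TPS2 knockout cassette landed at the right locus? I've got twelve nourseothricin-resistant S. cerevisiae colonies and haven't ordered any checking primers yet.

Use colony PCR across both junctions. Order a forward primer about 300 bp upstream of your left homology arm, a reverse primer similarly far downstream of the right arm, and two outward-facing primers within the nat gene. Aim for 500 to 1,000 bp products. Also order a pair inside the deleted TPS2 sequence, to catch any remaining copy.

Restreak on nourseothricin first. Heat a speck of colony in 20 µL of 20 mM NaOH at 95 °C for 10 minutes, spin, and use 1 µL per 25 µL reaction. Nat cassettes are GC-rich, so add 5% DMSO.

A correct haploid gives both junction bands and no internal band, while the parent gives only the internal band. A heterozygous diploid gives all three. Freeze two or three confirmed clones.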